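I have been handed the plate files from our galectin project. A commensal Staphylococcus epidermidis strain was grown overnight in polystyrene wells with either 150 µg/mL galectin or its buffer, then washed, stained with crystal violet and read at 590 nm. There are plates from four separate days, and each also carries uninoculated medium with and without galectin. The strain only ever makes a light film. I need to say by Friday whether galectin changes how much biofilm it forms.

My first decision is what counts as zero. Pairing each culture with its matching sterile well assumes that galectin holds the same amount of dye whether or not cells are present. Yet protein in sterile medium can stain more than a culture containing that protein, so the subtraction could manufacture inhibition. Perhaps cells degrade a protein coating or compete for the plastic, although neither explanation is established.

I'll plot all four groups raw, then subtract sterile medium with buffer from both cultures. Each day gives me one value of D, the galectin culture mean minus the buffer culture mean, and I'll test those four values against zero. Separately, I'll report the interference, I, which is sterile galectin minus sterile buffer.

If anywhere from none to all of that interference persists with cells, the effect lies between D − I and D, apart from sampling error. A D near zero means no detectable change in staining, and a positive D below I could be an artefact. With such a light film, I must also confirm that buffer cultures clearly exceed their blank.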